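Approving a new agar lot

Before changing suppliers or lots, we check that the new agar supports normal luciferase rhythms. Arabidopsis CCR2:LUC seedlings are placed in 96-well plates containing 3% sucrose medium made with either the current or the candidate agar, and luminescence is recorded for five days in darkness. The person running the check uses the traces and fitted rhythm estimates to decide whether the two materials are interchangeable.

1. Load both media late in the same light period and start recording that dusk. Settling-in days can progressively damp rhythms and delay peaks by about an hour per light/dark cycle, making good agar look faulty.

2. Use seedlings about six days old, already entrained on growth plates. If the booking moves, sow again, because holding loaded plates changes the test.

3. Analyze one common window of at least three cycles by FFT nonlinear least squares. Compare second-peak phase and the standard deviation of period, so both lots face identical criteria.

4. Record the percentage of unfitted seedlings. Calculate mean relative amplitude error as (sum of fitted errors + number unfitted) / number recorded. Higher is weaker, and excluding failures could let poor agar pass.

5. If longer contact is essential, first run age-matched controls on current agar for zero to three cycles, checking damping and the measures above. Evidence for the waiting effect comes from a single laboratory, so we need our own baseline. Give both lots the shortest adequate stay, with spare seedlings to cover failures.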